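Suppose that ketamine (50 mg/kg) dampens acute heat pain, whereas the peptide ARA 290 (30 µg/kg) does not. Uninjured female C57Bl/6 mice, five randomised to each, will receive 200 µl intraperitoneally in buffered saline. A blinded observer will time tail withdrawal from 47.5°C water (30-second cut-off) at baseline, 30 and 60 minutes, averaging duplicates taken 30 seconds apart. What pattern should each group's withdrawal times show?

Let's look at what separates a later reading from baseline besides the drug. The mouse has been injected, restrained again and had its tail warmed repeatedly. Stress could lengthen withdrawal times, while sensitisation or learning could shorten them. However, 47.5°C is a mild stimulus that ends on withdrawal, and analgesia from a brief injection should largely fade within 30 minutes. Any residual warmth between duplicates recurs at every time point. We might expect drift of roughly a second or two, shared by both groups, so it is unlikely to create or erase a clear difference.

What doesn't cancel is ketamine's effect on movement. At 50 mg/kg it can cause unsteadiness and some sedation, but this is below an anaesthetic dose, and tail withdrawal is largely a spinal reflex that should remain available at 30 minutes. Any motor contribution would also push in the predicted direction.

We should check the timing too. Mice clear ketamine quickly, with a half-life of very roughly 15 to 30 minutes, so we will probably miss the peak. At this dose, remaining drug and its active metabolite norketamine should still act at the first reading.

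So we expect similar baselines, comfortably below the cut-off. The ketamine group should take longer to withdraw at 30 minutes, then fall towards baseline, possibly reaching it, by 60 minutes. The ARA 290 group should stay approximately flat, making the gap between groups clearest at 30 minutes.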